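A plant pathologist would naturally assume that if a mutant mould rots detached tomato leaves normally, its missing gene is dispensable. Yet grey mould mutants poor at detoxifying reactive oxygen can pass that test and falter on other plants, possibly because those fight back harder.

Likewise, in blood vessels grown from stem cells, a drug that spares the network in plain medium can abolish it when growth factors are added. In both cases, one simple setting conceals an effect that needs something else present.

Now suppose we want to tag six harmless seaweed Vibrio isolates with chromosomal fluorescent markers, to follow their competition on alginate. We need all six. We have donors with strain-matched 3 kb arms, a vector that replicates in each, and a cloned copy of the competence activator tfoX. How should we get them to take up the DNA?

The tempting design throws one switch, and a response needing two will then look feeble. Think of TfoX as the drug, and a second regulator, QstR, as the growth factors. Uptake genes require both, and isolates probably differ in how much QstR they provide. We could wrongly declare some too difficult to tag.

So build an inducible tfoX-qstR operon, and test it beside tfoX and empty vector with 300 ng of donor. On limited evidence, weak transformers can gain over 100-fold, while strong ones barely change and complete failures may stay negative. Wherever colonies are scarce, try this pair before deleting the nuclease gene dns.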